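When does an unchanged number conceal a large effect?

Microbiologists can follow a culture's growth by its heat output. An additive may raise the maximal growth rate while lowering apparent affinity for nutrients. The observed rate depends on both, so it can barely move even though metabolism is badly disturbed.

In cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. A whole-cell extract mixes that pool with active Rho from elsewhere, and DLC1 appears idle. Both measurements merge parts that respond differently.

**Exercise.**

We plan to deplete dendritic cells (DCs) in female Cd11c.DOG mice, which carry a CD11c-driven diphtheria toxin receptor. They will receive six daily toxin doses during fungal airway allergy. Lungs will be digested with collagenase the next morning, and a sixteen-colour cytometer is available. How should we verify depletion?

**Solution.** Any overall DC count adds several populations together, and a sum can hold steady while its terms change. Conventional DCs fall, like Rho activity at the membrane. But the growth rate is the closer match, because in this model CD64+ inflammatory DCs rise enough to cancel the loss. Neither MHCII+CD11c+ nor CD11b+ DC totals need fall, so an effective depletion would look like a failure.

Judge depletion on resolved subsets. Add XCR1, CD11b, Mgl2, CD64 and CD26 to the panel. Count XCR1+ cDC1s, then divide CD11b+ DCs into CD26-low CD64+ inflammatory cells and CD26-high cDC2s, resolving the Mgl2+ cDC2s. For each subset, calculate 1 − (mean treated count / mean control count), using equally challenged, toxin-treated wild-type controls.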